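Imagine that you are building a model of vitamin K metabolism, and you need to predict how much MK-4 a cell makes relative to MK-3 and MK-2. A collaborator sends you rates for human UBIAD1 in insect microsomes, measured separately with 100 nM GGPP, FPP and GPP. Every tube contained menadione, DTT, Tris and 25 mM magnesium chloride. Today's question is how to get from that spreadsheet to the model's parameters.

Before fitting anything, ask for new measurements, or your model may give MK-4 too small a share. Magnesium pushes these microsomal reactions in opposite directions. GGPP works best when you add none, but GPP and FPP improve all the way to 30 millimolar. No single correction factor can fix that. Request each donor at 0, 0.1, 1, 10 and 30 millimolar, identify its optimum, and see how your prediction moves across those conditions. The pattern has not held in every laboratory, so have magnesium and pH checked for whichever preparation supplies your numbers.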